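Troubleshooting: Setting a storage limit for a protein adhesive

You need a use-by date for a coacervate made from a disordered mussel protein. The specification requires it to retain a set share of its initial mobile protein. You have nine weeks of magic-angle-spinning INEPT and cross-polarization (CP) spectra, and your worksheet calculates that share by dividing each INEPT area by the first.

The worksheet's ratio contains no relaxation correction, so it assumes that old and fresh mobile protein give equal signal. During aging, INEPT peaks can grow and sharpen despite solid buildup, probably because the surviving liquid protein tumbles more quickly. A failing batch could therefore pass.

Measure proton and carbon transverse relaxation times at each storage age, using a new batch if necessary. Divide every area by exp(−tH/T2H − tC/T2C), where tH and tC are the respective total transfer delays, and then normalize to the first corrected value. Set the date where this curve reaches the specification, leaving margin for about 10% session uncertainty plus relaxation error.

Plot CP on its own curve. Solid can develop within hours, so your reference may already contain some. Flat CP does not establish stability either, because INEPT can keep increasing afterward.

This behavior has not appeared consistently across labs. Check your adhesive's linewidths and relaxation times, and use microscopy and supernatant gels to look for dissolution or breakdown before issuing a date.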